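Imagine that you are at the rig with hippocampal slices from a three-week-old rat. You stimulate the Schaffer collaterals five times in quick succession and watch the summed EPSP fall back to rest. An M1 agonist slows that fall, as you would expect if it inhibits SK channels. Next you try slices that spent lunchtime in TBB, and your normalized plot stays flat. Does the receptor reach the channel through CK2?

You cannot tell yet. Put milliseconds back on your axis, and you may find that those EPSPs were long before the agonist arrived. CK2 inhibitors slow decay on their own. TBB does it even in apamin, so something besides SK is involved, possibly NMDA receptors. Your agonist could be removing half the SK current with little visible effect, and by normalizing you erased the clue.

Ask the channel directly. Make a perforated-patch recording, block sodium and KCNQ currents, and hold at −50 mV. Step to +10 mV for 100 ms, return, and measure the outward tail. Repeat in agonist, then in 100 nM apamin. Subtract the apamin value from both earlier values, and divide the agonist remainder by the baseline remainder. That is the fraction of SK current left. If CK2 is necessary, TBB should bring it closer to one than vehicle does, and a second inhibitor, TMCB, should agree.

Not every laboratory sees the same thing. Check yours by washing TBB onto fresh cells for 20–30 minutes while following EPSP decay, then repeating with apamin already present.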